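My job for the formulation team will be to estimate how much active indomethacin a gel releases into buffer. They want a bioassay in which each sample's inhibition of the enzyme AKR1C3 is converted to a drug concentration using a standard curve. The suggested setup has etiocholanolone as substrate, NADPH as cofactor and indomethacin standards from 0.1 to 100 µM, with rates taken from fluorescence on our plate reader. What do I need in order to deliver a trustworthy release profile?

Every release value will be read from the standard curve, and fluorescence will not give me that curve. With AKR1C3 and etiocholanolone, some enzyme-free blanks lose NADPH fluorescence faster than the reactions, particularly when indomethacin is high. Subtracting them gives activities below zero and others far over 100%. The cause is unresolved, but I can proceed without it by measuring the steroid product with gas chromatography–mass spectrometry (GC-MS).

1. I will first check that product accumulates linearly for 1000 seconds, and choose an earlier stop if it does not.
2. I will incubate 1.03 µM enzyme, 12 µM NADPH and 7 µM etiocholanolone in 0.1 M phosphate-buffered saline at 37 °C, adding either an indomethacin standard or a release sample. Enzyme-free blanks and solvent-matched uninhibited controls will run alongside, as will buffer from drug-free gel.
3. I will stop each incubation with 200 µL cold acetonitrile, add 10 µL of 0.1 g/L methyltestosterone as internal standard, and centrifuge.
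4. I will extract the supernatant with 1 mL phosphate-buffered saline and 5 mL tert-butyl methyl ether, then dry the ether layer.
5. I will heat the residue for 30 minutes at 75 °C in 50 µL of the silylating mixture MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. I will quantify 5β-androstane-3α,17β-diol against product standards, express it as a percentage of the uninhibited control, and fit that against log indomethacin concentration.
7. I will read each release sample from the steep part of the curve, diluting as needed and multiplying by the dilution factor.

On a quadrupole time-of-flight instrument, this reaction shows no product in blanks and is half inhibited near 5 µM indomethacin, so I will aim my dilutions at that region. I am telling the team that the bioassay will use GC-MS from the first standard onward.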